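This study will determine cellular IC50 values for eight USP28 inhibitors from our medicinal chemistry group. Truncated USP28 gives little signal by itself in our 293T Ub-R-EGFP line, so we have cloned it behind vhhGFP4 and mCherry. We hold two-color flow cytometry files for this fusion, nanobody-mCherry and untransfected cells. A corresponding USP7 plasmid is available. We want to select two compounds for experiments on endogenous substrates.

Construct qualification will precede compound testing. A tightly bound fusion can stabilize the reporter without catalysis, beyond the nanobody-only level, so our existing controls cannot show whether inhibition would be visible.

We will weaken vhhGFP4 with R35Q and, separately, with the fallback E103Q. The double mutant will be omitted because it forfeits recruitment. Each variant and the parent will be tested with active USP28, catalytically dead USP28 and no enzyme.

To correct for expression, we will bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. M is the mCherry level at which the fit crosses an EGFP threshold set from untransfected cells. Relative activity equals M(reference)/M(test), with the active parental fusion as reference.

We will advance the variant that best separates active from dead enzyme while staying bright, provided a validated inhibitor lowers its signal.

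Stable pools will then receive compound dilutions for 20 hours. IC50 values will be fitted to EGFP relative to untreated cells, and the two most potent compounds that spare a similarly qualified USP7 fusion will proceed.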